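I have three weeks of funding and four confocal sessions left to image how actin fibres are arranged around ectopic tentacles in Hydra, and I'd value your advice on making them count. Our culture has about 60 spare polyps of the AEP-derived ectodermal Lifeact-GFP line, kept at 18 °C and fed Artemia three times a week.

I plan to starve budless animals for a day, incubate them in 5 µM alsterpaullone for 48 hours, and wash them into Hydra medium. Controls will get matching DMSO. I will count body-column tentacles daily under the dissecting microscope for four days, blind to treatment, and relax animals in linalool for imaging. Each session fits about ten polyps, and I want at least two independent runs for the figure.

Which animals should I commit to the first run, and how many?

Your four sessions hold about 40 polyps, so 60 is enough, but with little room for a large failure. Each run takes a week, counting one day of starvation, two of drug and four of scoring. Three runs would fill your 21 days exactly, so the later ones need to overlap. Budding will replace some animals, but at 18 °C I wouldn't count on many new full-sized polyps in time, and only some of your 60 will be budless on any given day.

The tempting plan is two runs of 30. My concern is that although 5 µM alsterpaullone for 48 hours is a conventional treatment, tolerance can vary with strain and condition, and you don't mention having tried it on this line. If the animals disintegrate or barely respond, you would have spent half your stock, leaving 30 to cover both a revised dose and its repeat. You would also be treating more animals per run than two sessions can hold.

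Testing on another strain would spare the reporters, but would tell you little about their sensitivity and nothing about their fibres. Using only two or three would be too uncertain, because even if half of all treated animals were usable, three would all fail one time in eight. With eight treated, that falls to about one in 250, so a complete failure would be a clear reason to change the treatment. Solvent effects are already covered by your DMSO controls, and linalool comes too late to affect induction.

I would commit twelve of the Lifeact-GFP animals, eight treated and four controls, choosing healthy, budless polyps of similar size with even fluorescence. That fills the first session with two to spare. Keep the other 48 feeding until you see intact animals sprouting tentacles, probably around days five to seven. If they do, this counts as your first replicate, and two staggered runs of about 18 can fill the remaining sessions. If they don't, those same two runs can use an adjusted dose and still finish in time. I think the treatment will probably work, and I'm fairly confident this split leaves you a figure even if it needs one adjustment.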